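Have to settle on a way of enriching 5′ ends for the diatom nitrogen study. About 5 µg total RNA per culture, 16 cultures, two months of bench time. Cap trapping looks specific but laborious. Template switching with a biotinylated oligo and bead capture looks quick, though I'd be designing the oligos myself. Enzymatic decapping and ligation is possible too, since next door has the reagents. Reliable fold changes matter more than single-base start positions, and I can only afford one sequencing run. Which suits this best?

Template switching suits this best. It gives reproducible fold changes because its sequence biases largely cancel between conditions, and it leaves you time and RNA for a second attempt. Adapt a published design such as STRIPE-seq or nanoCAGE to save designing from scratch. Bead capture selects your oligo rather than the cap, so good RNA still matters.

- Order an HPLC-purified switching oligo with a 5′ biotin, a UMI and three terminal riboguanosines, and add sample indexes by PCR to avoid barcode bias.
- If you design oligo-dT-primed, bead-captured tags, put 5′ biotin-TEG on that primer too, as it may reduce primer-derived byproducts. Poly(A) ends then bind the beads as well, so do this only if your final PCR selects a handle unique to the switching oligo.
- Spend two or three weeks piloting on spare RNA, including nitrogen-starved material, with no-RNA and no-RT controls.
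- Use equal inputs of DNase-treated RNA, around 200 to 500 ng, and process all 16 together in random order with minimal PCR.
- Aim for about 10 million reads each, with 10 to 20% PhiX.

With only one run, clone and Sanger sequence about 20 pilot molecules first. This cheaply reveals faulty adaptors, dimers, primer byproducts or heavy rRNA contamination.

Cap trapping is better if precise starts become the priority and someone experienced can help, but it could consume all your RNA. Decapping and ligation is my fallback if the pilot fails, though its extra steps add losses and variability. If you don't need start sites at all, ordinary stranded mRNA-seq is safest.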